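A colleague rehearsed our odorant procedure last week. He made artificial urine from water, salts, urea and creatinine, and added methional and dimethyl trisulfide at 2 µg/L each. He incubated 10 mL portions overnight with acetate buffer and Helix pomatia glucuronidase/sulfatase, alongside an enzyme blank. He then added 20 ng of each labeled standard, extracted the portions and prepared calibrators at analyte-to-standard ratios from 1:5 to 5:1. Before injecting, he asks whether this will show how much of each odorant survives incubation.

The setup is suitable. The point to consider in any such digest is whether the standards match what will be present afterward. In human urine, this enzyme preparation can increase both compounds tenfold or more, although neither offers an obvious site for conjugation. A spike based on the starting concentration is then too small and must be multiplied by the expected increase.

That increase requires source material in the sample. His matrix contains only water, salts, urea, creatinine and the free odorants he added, so it has no unidentified urinary precursors to supply more. The blank will reveal any contribution from the enzyme preparation itself.

His ordinary calculation therefore stands: 2 ng/mL × 10 mL = 20 ng. Complete survival would give a ratio near 1:1, and the curve covers survival down to one fifth. A tenfold larger spike would push every sample below the calibrated range.

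He should inject the extracts as planned, subtract any blank contribution and divide each measured amount by 20 ng to obtain the surviving fraction.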